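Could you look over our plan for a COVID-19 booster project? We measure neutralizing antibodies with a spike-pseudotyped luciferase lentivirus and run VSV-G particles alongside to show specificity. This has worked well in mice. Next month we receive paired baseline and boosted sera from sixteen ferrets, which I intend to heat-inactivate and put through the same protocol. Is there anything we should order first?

Get control particles bearing RdPro, a modified RD114 envelope, for the ferrets. Either envelope is reasonable for mice, but ferret sera can inhibit VSV-G nonspecifically, even after heating and receptor-destroying enzyme. Your current control could therefore discredit real spike neutralization.

Support for RdPro is limited, so pilot both envelopes on your cells with several baseline and boosted sera, including your most concentrated dilution. Subtract background, then divide each signal by that virus's no-serum signal. Adopt an envelope that holds near 100% throughout, and repeat this whenever you change species.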